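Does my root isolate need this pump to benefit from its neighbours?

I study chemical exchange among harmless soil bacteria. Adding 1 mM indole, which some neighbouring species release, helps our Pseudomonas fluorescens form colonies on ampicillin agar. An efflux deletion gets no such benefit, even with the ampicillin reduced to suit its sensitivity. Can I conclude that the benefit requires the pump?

Best answer: Not yet, because the deletion may have changed how much indole is helpful. Keep ampicillin at similarly inhibitory levels for both strains and try 0, 0.1, 0.25, 0.5 and 1 mM indole, each with a drug-free control. Box each concentration separately, since the vapour protects too. If nothing helps, add 0.05 mM, 2 mM if tolerated, and nearby ampicillin levels. Repeatably improved survival at any concentration means the pump is not strictly required. Evidence for such shifts is qualitative and mostly from P. aeruginosa, so let your own curves show the direction.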